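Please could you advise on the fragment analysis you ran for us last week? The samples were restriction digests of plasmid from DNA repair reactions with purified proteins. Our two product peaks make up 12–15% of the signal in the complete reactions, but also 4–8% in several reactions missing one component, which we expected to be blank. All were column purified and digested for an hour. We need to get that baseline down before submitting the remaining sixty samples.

My best bet is that the 4–8% is real cut DNA arising from the substrate or reactions, though I can't confirm that from the percentages alone. Hold the sixty and first send a small set in duplicate: digested untreated substrate, a complete reaction with and without the diagnostic enzyme, and digested reactions lacking MutS or polymerase.

If untreated substrate gives the same baseline, suspect contaminating homoduplex or cutting of the mismatched site. Try less enzyme for 15–30 minutes, checking that a homoduplex control still cuts completely. Background that persists calls for predigesting the substrate with the diagnostic enzyme and repurifying the circles.

If the background needs polymerase but not MutS, synthesis from the nick is probably running through the mismatch. Titrate polymerase and Exo1 down in twofold steps, shorten the incubation and try 100–125 mM salt. Also consider which component you omitted, since repair from a 5′ nick can proceed without MutLα, and some repair survives without Exo1.

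If it needs MutS but not polymerase, MutLα nicks may be letting unrepaired DNA break. PstI, for example, nicks one strand of a site carrying an extra T, so a nearby nick opposite yields product-sized fragments. Check with endonuclease-dead MutLα, and consider a less susceptible C-C mispair.

Peaks present without the diagnostic enzyme suggest nuclease damage or a measurement artefact. In the existing traces, check that the peaks match the expected sizes, the full-length peak is on scale and the integration excludes smear.

Aim for blanks of 1–2%. If a small, reproducible baseline remains, include controls lacking only polymerase in every batch and subtract their value. Avoid subtracting the no-MutS value with polymerase δ, since omitting yeast MutSα can increase strand displacement.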